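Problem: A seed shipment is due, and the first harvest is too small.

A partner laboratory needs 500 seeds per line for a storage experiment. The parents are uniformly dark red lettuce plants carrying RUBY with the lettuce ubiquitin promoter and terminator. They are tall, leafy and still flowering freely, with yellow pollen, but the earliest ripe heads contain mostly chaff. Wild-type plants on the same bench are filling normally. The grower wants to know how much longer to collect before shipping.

Likely cause: Strong RUBY expression appears to make lettuce male sterile without spoiling its growth or pollen color. Waiting will probably not fill the order, because a deep red plant may self only 0–50 seeds over its entire flowering period. Normal seed set on neighboring plants argues against a greenhouse fault.

Immediate action: Wipe freshly opened wild-type heads across the red plants' stigmas every day that new flowers open. Mark those heads and harvest them after about two weeks. In future batches, begin with the very first flower and keep staggered donors ready.

Check: Leave some heads untouched. Better filling after crossing supports a pollen defect. This is worth confirming, since the explanation rests on little evidence.

Revised shipment: Count filled seed before quoting a quantity, and expect tens per line. Tell the recipient that crossed seed segregates, with half carrying the transgene when there is one insertion, and that all those carriers are hemizygous.

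Lasting remedy: If hundreds of seeds are essential and pink plants will serve, remake the lines using the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.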